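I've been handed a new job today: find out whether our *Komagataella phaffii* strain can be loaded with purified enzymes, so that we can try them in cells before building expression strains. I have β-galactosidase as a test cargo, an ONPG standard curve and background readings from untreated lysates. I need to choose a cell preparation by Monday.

Lysate activity comes from enzyme that entered plus enzyme stuck outside, so I'll trypsinize before lysis and include a no-peptide control. My instinct is to strip the wall, but Xfect peptide delivers this huge tetramer about equally to intact cells and spheroplasts of baker's yeast and *Candida utilis*. I'll keep mine intact and work on buffer first. In *C. utilis*, early-log cells in salt-free 10 mM MES, pH 6.0, give over twice the usual PBS activity. That may not transfer, so I'll test MES against PBS at early and mid-log phase.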